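A chemist testing an MRI contrast agent naturally assumes that doubling its concentration doubles its effect on water relaxation. Yet peptide-bearing agents can gain potency as concentration rises, probably because they cluster. One fitted slope then overstates the dilute potency and can reverse a ranking. Wherever proportionality is imposed, departures from it are misread as properties of the things compared.

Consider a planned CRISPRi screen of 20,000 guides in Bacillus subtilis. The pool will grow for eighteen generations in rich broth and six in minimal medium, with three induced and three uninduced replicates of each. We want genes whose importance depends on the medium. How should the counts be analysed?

Generations correspond to concentration, and depletion per generation to potency. Quoting one such figure presumes a straight line, so any curvature becomes an apparent medium effect. Imagine a guide whose log2 fold change levels off at −5 in both media. It scores −0.83 per generation in minimal medium and −0.28 in broth, a false threefold difference. Knockdown lag would bias the comparison oppositely.

The chemist can measure many concentrations, but we have one endpoint per medium and must learn the curve from the other guides. Plot broth against minimal fold changes. If they depart from a line of slope three, calculate doublings as n = m + log2((x + 0.5)/b), with m the culture's generations, x the induced counts per million and b the uninduced mean. Apply limma's normalizeBetweenArrays with method="cyclicloess" across all six induced samples to get n*. Reconstruct counts as b × 2^(n* − m), rescale to the original totals and round. Test the interaction in DESeq2 using these and the unchanged uninduced counts.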